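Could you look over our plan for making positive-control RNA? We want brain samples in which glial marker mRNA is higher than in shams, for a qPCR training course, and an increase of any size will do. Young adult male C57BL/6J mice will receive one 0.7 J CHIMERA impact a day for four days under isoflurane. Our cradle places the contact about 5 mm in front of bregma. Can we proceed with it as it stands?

Brain glial markers rise after repeated impacts either over bregma or about 5 mm ahead of it, although only the bregma impacts produce clear periorbital allodynia six days later. That mismatch causes trouble when someone needs a headache model and takes a glial response or slow righting as proof of having one. Such a project has to target bregma and measure facial thresholds.

Your course needs only an increase in glial mRNA over sham, and the forward position supplies that. The response is stronger at bregma, but since its size is unimportant to you, there is no reason to alter the cradle or compare sites.

Assign the mice randomly to impact or sham, and give both groups the same anesthesia. Position the heads consistently and log righting times as usual. Collect the same brain region at the same interval in both groups, extract the RNA together, and normalize to stable reference genes. Confirm the increase over sham before dividing the RNA into aliquots for the class. Go ahead with the cradle you have.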